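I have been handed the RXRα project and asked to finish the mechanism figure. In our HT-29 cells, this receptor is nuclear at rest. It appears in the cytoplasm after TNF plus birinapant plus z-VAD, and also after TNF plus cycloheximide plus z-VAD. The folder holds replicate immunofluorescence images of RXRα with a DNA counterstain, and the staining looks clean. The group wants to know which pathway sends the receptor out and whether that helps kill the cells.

My first thought is to credit something the cocktails share. But one could release RXRα selectively while the other lets many proteins out, and these images would look the same. Replicates cannot settle that. Neither can a death inhibitor, which might also prevent general leakage.

What I need most is a second nuclear protein imaged under both cocktails. I will try RXRβ, a paralog of similar size, after checking that it is nuclear at rest. Histones and lamins could stay put in leaky nuclei, so they will not do. If RXRβ shares the regulation in question, I will substitute an unrelated soluble nuclear protein.

I will match cell type, labeling method and timing, including times before rupture. For each protein, I will subtract background and calculate C/(C+N), where C and N are integrated cytoplasmic and nuclear intensities. I will judge shifts against variation among untreated replicates and confirm them by fractionating the endogenous proteins.

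Each cocktail gets its own verdict. If only RXRα moves, I can call release selective relative to RXRβ. If both move, it is not specific to RXRα, and the entire shift could be nonspecific. One comparator is thin evidence about the extent or cause of that release, so I would need an inert nuclear reporter before writing "leakage."

Wherever release is selective, I will test each ingredient alone, then check the implicated pathway with inhibitors and genetics. If birinapant suffices, for instance, I will perturb the cIAPs genetically.

Killing is a separate question. I will deplete RXRα, measure death under each cocktail, and attempt rescue with a cytoplasm-restricted mutant. Both cocktails stay in that experiment, because a protein released nonspecifically can still act.

For now, my legend can say only that RXRα becomes cytoplasmic and that specificity is untested.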